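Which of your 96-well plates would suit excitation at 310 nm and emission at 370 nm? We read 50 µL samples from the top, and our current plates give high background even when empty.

I can't confirm a particular supplier's range, but my first choice would be a solid black, untreated, half-area 96-well plate, tested for background at your wavelengths. Black pigment suppresses plastic fluorescence and scatter, and top reading doesn't need a UV-transparent bottom. Half-area wells give about 3 mm of depth at 50 µL, whereas that volume barely covers a standard well. Corning and Greiner both make them, and it is worth requesting samples because black polystyrene plates vary under UV excitation.

If those are still too bright, try black polypropylene, with round or conical wells to suit the small volume, or a black-walled cyclic olefin plate. Polypropylene is also better with organic solvents, while UV-transparent cyclic olefin is useful if you need absorbance readings too. Quartz is the expensive, reusable fallback for very weak signals. Avoid white plates and ordinary clear polystyrene, either of which could explain your present background. Nonbinding coatings help with dilute proteins or peptides, but check their background separately.

If your current plates are already black, check the optics before buying more, since scattered excitation light can look like plate fluorescence. Start with bandwidths of about 10 nm for excitation and 10 to 20 nm for emission, confirm that any dichroic mirror suits both wavelengths, and optimise the read height on a well containing 50 µL. Read without a lid or seal, as these can fluoresce and absorb UV.

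To compare candidates, read several empty wells, buffer blanks and wells containing your weakest relevant sample, all at the same fixed gain. Automatic gain can make even a good empty plate look bright. Choose the plate with the largest difference between sample and blank relative to the scatter of the blanks. If every plate gives a similarly high reading, suspect the reader's filters or stray light.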